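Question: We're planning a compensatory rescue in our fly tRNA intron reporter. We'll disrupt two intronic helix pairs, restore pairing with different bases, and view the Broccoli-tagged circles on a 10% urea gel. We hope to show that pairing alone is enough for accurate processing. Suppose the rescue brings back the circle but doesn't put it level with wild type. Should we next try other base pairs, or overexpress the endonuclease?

Best answer: A compensatory mutant restores pairing but still has a new sequence, and you'd be asking it to behave physically like the original. Two molecules of identical length can separate whenever differences in shape or chemical decoration persist during electrophoresis. Your rescued circle would carry four changed bases, so an offset band could lead you to call a successful rescue a failure. The enzyme is also thought to place its cuts mainly by measuring from the tRNA body, which you haven't touched.

A few substitutions are enough to slow these circles consistently with the junction intact, and two bands needn't mean two junctions. Folding or modification is the best guess at why.

So hold off on both experiments. Reverse transcribe wild-type and rescue RNA, amplify across the junction with divergent primers, and align the sequences to their respective precursors. If either gives a doublet, sequence both bands. Matching junctions support accurate processing wherever the circle runs. Pursue a cleavage defect only if the reads show that a boundary has moved.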